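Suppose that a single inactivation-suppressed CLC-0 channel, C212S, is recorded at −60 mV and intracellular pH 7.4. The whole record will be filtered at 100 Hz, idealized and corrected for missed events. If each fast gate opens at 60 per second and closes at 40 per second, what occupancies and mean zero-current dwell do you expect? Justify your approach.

Model answer: Filtering hides brief events, but the stated correction deals with that. A subtler issue is that a disabling mutation may spare some activity, which then contaminates another measurement. This needs an appreciable remainder. Y512A has one, closing its slow gate often enough to depress apparent opening rates unless zero-current events beyond about 50 ms are excluded.

This channel, however, is C212S, which at this voltage and pH shows essentially no closures beyond 100 ms. The ordinary treatment of two independent pores therefore applies. Open probability is 60/(60 + 40), or 0.6. Expect zero, one and two open pores about 16%, 48% and 36% of the time, and a mean zero-current dwell of 1/(2 × 60) seconds, or about 8 ms.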